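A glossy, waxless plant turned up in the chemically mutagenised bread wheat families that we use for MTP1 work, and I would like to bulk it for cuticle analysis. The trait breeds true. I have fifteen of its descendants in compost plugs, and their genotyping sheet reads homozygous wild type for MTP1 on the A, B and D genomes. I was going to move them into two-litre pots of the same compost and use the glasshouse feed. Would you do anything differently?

Your plan is fine. The plants to worry about in those families are the ones with no working MTP1 allele. For them, even normal compost provides enough zinc to sterilise both sexes, and getting seed means washing the roots and growing in sand and perlite on about 0.005 µM zinc. Your sheet shows that every copy is functional, so that cause of sterility is absent and there is no reason to withhold zinc.

Transfer the plugs whole into the larger pots, and water and feed them as you would any wheat. Grow a few normally waxy relatives beside them, which will give you comparison seed produced under the same conditions. Around heading, when the wax is easiest to see, confirm that each plant is glossy on its leaf sheaths and ears. Cover the ears before flowering to keep the line pure, then let them ripen and packet the grain by plant.

Since mutagenised lines carry many unrelated changes, also consider using a spare ear to start a backcross to the parent cultivar.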